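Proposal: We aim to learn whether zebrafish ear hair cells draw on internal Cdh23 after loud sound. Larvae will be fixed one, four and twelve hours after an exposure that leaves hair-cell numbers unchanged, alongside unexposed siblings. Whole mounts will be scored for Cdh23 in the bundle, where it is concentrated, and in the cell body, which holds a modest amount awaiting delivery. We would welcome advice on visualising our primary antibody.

Review: Most readers will ask about cell loss, but your exposure preserves cell numbers. I would look instead at the size of the reserve whose depletion you hope to see. To watch any store empty, you must be able to see it when it is full. When it is dilute, an assay can read zero before and after, while strong signal from the place it supplies makes the method seem adequate.

Your store is the cell body, and the reassuring signal comes from the bundle. Insensitive detection would give the same image at every time, inviting the conclusion that internal Cdh23 is untouched. I cannot say whether sound depletes it, but such images would not test the idea.

Fluorophore-conjugated secondaries show bundle Cdh23 and miss the cell-body pool even in untreated wild type, so write amplification into the proposal. Follow the primary with washes, a 20-minute postfix and reblocking. Apply biotinylated secondary at 1:250 overnight at 4°C. Premix avidin and biotinylated peroxidase, each 1:100 without azide, for 20 minutes, and apply to washed larvae for 25 minutes. Wash, then develop in fluorescent tyramide at 1:50, starting with 20 minutes.

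Optimise on unexposed fish, checking against Cdh23-deficient and no-primary controls. Develop all time points alike, describe changes without fold values, and measure bundles in siblings given a conjugated secondary.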